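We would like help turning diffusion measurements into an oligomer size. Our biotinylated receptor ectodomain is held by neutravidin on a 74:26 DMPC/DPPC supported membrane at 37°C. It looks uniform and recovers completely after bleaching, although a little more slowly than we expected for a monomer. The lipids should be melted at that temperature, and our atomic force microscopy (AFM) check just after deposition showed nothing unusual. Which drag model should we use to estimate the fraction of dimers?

First find out whether adding the linker changes your membrane. Take AFM images about 3 µm wide at 37°C, both before neutravidin and after an hour at your working coverage. So near the melting range, bound neutravidin may induce gel nanodomains that a deposition check would never reveal. Detours around them can slow diffusion by something like a tenth or a fifth while preserving uniform fluorescence and complete recovery. A drag model would misread that delay as dimerization.

Then measure labelled neutravidin without receptor on your blend, neighbouring blends and fully fluid DMPC. Hold substrate, anchor percentage, coverage and temperature constant. Use D = 0.224w²/t, with w the radius of a brief, uniform circular bleach and t its recovery half-time. If the linker alone is slower on your blend, receptor dimers cannot explain that difference.

This effect is not widely established, so verify that new features melt reversibly and are missing from coated DMPC. If the membrane is implicated, remeasure the receptor well within the composition range where D plateaus, beside a known monomer tethered identically, before fitting any model.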